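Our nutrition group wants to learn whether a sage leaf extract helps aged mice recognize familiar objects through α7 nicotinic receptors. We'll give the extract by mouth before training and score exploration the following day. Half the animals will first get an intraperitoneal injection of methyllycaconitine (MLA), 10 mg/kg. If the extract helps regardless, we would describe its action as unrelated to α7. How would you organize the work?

I would begin by testing the blocker. Though powerful on isolated cells, MLA at 10 mg/kg appears to leave roughly five-sixths of mouse brain α7 receptors unoccupied. Your extract could act entirely through those and look untouched.

Reports on MLA disagree from lab to lab, so find out what it does in your aged animals. Give one group vehicle, another a known selective α7 agonist, and a third the agonist after MLA, with your intended injection timing and memory test. If the agonist's benefit remains, an unchanged extract effect leaves the mechanism open.

For a new project, it is also reasonable to let measured brain occupancy guide the choice of blocker. Subcutaneous NS-6740 at 10 mg/kg occupies close to all these receptors in mice. You could try it 40 minutes before training, but that timing isn't established for an oral extract in aged animals, so apply the same agonist test. Include the blocker by itself, preferably at a delay your untreated mice can manage.

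Reserve the words "unrelated to α7" for a benefit that outlasts a blocker you have shown to work.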